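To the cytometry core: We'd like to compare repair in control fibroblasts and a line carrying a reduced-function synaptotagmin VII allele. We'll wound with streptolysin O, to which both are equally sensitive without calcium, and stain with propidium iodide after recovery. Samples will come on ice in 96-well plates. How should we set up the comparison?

Reply: Unequal wounding would normally be my first question, but your calcium-free sensitivity covers that.

What catches my eye is that you need to detect something that may be faint. Cutoffs suited to strong signals erase weak ones while appearing to work. In mass spectrometry, a default intensity filter can keep a compound's main ion yet discard the weaker companions needed to assign its mass.

Your equivalent would be a gate in the valley between peaks. It catches outright failures, but partly resealed mutant cells could fall beneath it, and you'd call the allele harmless. Not every lab sees this, so check your overlays for a shifted dim peak or intermediate population.

Please bring no-toxin samples of both lines, and we'll fix the gates at their upper edges. Run a series from 50 to 300 ng/ml with only one to two minutes at 37 °C, because a single mild dose read at five minutes can conceal the defect.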